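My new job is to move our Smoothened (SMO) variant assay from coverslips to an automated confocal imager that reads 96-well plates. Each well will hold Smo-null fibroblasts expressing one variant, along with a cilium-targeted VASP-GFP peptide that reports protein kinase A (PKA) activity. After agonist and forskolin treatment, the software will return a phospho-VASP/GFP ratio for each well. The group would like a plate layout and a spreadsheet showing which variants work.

The word "work" needs two columns, one for reporter suppression and one for Gli1 induction. A rule that passes every dim well would probably pass W622A/R632A/R633A, which lowers ciliary phospho-VASP despite being unable to drive transcription. Changing the microscope does nothing to remove that problem, so every imaging plate needs a sister plate for Gli1 qPCR.

Each layout will include null, wild-type and A635S wells. A635S is meant to turn SMO's pseudosubstrate into something PKA can phosphorylate and release, and it provides my benchmark for reduced suppression. I will let the null wells define the unsuppressed level, since A635S may sit below them.

I also need comparable ciliary SMO and an intermediate, H89-sensitive forskolin response. The software must find cilia by GFP in sum projections and subtract a surrounding ring in each channel before taking the ratio. Independent cultures will be my replicates.

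Not every lab sees the same pattern, so my pilot plate will include the triple mutant as a check. Variants with conflicting readouts will keep both entries.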